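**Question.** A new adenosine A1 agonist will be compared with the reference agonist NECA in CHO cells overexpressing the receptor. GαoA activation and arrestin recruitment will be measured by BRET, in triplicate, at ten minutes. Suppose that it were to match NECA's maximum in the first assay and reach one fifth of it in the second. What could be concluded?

**Model answer.** The comparison sets an amplified response against a fairly direct one. An amplified response can be complete while its driver is still far below full strength, so reaching the top proves little. Honeybees offer an analogy: they can extend the proboscis equally often to odours learnt unequally, probably because concentrated test odours push even poor memories over the threshold.

Each receptor here activates many G proteins, whereas arrestin is recruited roughly one for one. A uniformly weak agonist could thus give both results, and calling it fully efficacious or G protein-biased would be premature. We could conclude only that it activates both pathways.

The precedent is D2 GαoA BRET, in which full-height curves can come from very weak agonists, even one with no apparent cAMP activity. That finding is not uniform across laboratories, and should be tested for A1 by seeing whether a known weak partial agonist also matches NECA. If so, efficacy must be ranked with a less amplified readout. To establish bias, fit the operational model, subtract NECA's log(τ/KA) from the compound's in each pathway, and require a significant difference between these normalised transduction coefficients. Check any difference against Gαi1 as well.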